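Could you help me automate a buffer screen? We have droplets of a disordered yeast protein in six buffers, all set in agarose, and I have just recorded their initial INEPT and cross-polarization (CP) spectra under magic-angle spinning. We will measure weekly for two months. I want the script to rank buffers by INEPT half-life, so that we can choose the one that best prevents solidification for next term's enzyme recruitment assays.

Rank solid formation by CP per amount of protein, because INEPT may have no half-life. It can dip, then strengthen and sharpen over weeks despite accumulated solid, probably through faster tumbling of the remaining liquid protein. Your script could therefore reward a poor buffer.

Add frequent measurements during the first two days, since solid can emerge within hours. Fit two independent curves, letting INEPT climb even after CP settles. Reports from different groups disagree, so inspect each buffer's areas and linewidths beyond that plateau before trusting the ranking.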